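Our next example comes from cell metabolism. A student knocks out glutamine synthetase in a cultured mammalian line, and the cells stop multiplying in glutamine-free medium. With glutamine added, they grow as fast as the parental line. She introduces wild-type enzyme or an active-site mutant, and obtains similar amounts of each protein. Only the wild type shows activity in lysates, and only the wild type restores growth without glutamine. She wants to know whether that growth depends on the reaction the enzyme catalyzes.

Data like these arise when we remove a protein, supply one of two versions, and ask which restores what was lost. Removing the protein takes away all its functions, and we hope the substitution takes away just one.

That hope can mislead us when the phenotype might depend on the protein holding a partner or organizing a complex. An active-site substitution can damage those functions too, while leaving a perfectly good band on a blot. For a signaling enzyme that controls migration, we would therefore want variants disabled through different domains before crediting catalysis.

Now look at what happens when this student supplies glutamine. Cells with none of the protein grow normally. The product of the reaction replaces the entire enzyme, so there is no remaining growth defect for a lost binding function to explain. The usual comparison is appropriate, and she can finish it in four steps.

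First, she seeds equal numbers of parental cells and of knockout cells carrying empty vector, wild type or mutant. She uses dialyzed serum so that the serum contributes very little glutamine.

Second, she grows each line with and without glutamine and counts cells over several days, repeating this with independent cultures.

Third, she confirms expression and enzyme activity in those same lines, so that the growth measurements and the biochemistry describe the same material.

Fourth, she calculates each growth rate as the natural logarithm of the ratio of final to initial cell number, divided by the elapsed time. She compares the mutant with both wild type and empty vector in each medium.

If the pattern holds, she concludes that growth without added glutamine requires the enzyme's catalytic activity. That claim concerns growth in this line under these conditions, and she needs no further mutants to make it.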